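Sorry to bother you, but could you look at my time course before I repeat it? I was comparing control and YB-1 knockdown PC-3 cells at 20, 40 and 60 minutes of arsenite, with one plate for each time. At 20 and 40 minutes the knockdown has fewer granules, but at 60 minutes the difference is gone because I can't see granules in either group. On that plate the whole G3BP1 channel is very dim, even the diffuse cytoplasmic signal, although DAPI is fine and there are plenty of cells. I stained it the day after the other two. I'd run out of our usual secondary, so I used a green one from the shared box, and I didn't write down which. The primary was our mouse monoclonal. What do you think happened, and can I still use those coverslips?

Most likely the borrowed secondary didn't recognise your mouse primary, for example because it was anti-rabbit. Even cells without granules should show diffuse G3BP1, so a dim channel with normal DAPI points to failed staining. The coverslips are probably recoverable, and for now the 60 minute result is missing data, with no bearing on whether the difference disappears.

If they're in PBS or a non-setting mountant, restaining is easy. Remove any sealant and soak the coverslips in PBS until they float free, without prising them. Hardened mountant may need several hours or overnight at 4 °C. Wash three times, block for 30 minutes, and add a known anti-mouse secondary at 1:500 to 1:1000 for an hour. Choose red or far-red if available, so leftover green signal can't interfere, and avoid a secondary that the unknown antibody could bind by using donkey or goat as the host.

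Try one control coverslip first, since that is also your diagnostic test. If the signal returns, the secondary was the wrong species or had degraded, and you can do the rest. If it stays dim, the primary or permeabilisation step may have been missed. In that case, give it 0.2% Triton X-100 for 10 minutes, then fresh primary overnight at 4 °C and secondary again. Before unmounting anything, look at a 40 minute coverslip with the same settings to exclude a microscope problem.

Rescued coverslips will let you compare control with knockdown at 60 minutes, but don't compare intensity or granule size with the earlier plates. The knockdown may really have caught up by then, which would suggest delayed assembly.

Your 20 and 40 minute results still stand as one replicate. For the repeat, stagger the arsenite additions so everything is fixed together, include unstressed cells, and stain with one antibody mix. Fixed cells keep for several days in PBS at 4 °C, so you can wait if a reagent runs out.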